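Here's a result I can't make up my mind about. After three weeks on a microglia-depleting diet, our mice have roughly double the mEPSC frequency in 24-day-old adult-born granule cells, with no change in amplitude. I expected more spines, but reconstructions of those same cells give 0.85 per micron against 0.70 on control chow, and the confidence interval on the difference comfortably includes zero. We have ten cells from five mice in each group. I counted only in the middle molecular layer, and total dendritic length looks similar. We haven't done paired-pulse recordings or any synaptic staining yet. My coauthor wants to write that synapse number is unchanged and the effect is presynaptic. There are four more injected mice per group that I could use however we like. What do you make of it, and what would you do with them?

I wouldn't write either claim yet. Your estimate is 21% more spines, too uncertain to call unchanged. It falls short of a doubling, but at this cell age more spines could have acquired functional AMPA synapses. That's my slight favorite, ahead of higher release probability or extra synapses in uncounted layers.

Slicing and filling can nearly halve spine counts in young granule cells, possibly through retraction. The loss seems proportional, so it would shrink your absolute difference but probably wouldn't hide a doubling.

I'd use all eight mice for recordings at the same cell age, measuring perforant path paired-pulse ratio at 50 ms and AMPA/NMDA ratio. A lower paired-pulse ratio supports your coauthor, while a higher AMPA/NMDA ratio with unchanged mEPSC amplitude suggests unsilencing.

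Fill those cells, and immediately fix the other hemisphere for spine counts in unpatched labeled cells, synaptic puncta and Iba1. Count blind across all three molecular layers, analyze by mouse, and compare treated to control ratios between preparations without pooling densities. If it stays ambiguous, report the frequency increase and leave the mechanism open.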